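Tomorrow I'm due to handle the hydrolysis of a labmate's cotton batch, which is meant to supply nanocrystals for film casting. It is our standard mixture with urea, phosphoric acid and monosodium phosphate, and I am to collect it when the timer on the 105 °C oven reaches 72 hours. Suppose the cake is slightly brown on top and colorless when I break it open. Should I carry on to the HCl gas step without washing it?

A light brown surface over a colorless bulk is what a complete cure normally leaves, though it is the oven history I should rely on. The almost instant, permanent blackening in room-temperature HCl gas strikes unwashed cotton whose urea/phosphate cure was shortened. This cake will have had its entire 72 hours at 105 °C, so the gas will only deepen the tint a little. I'll blend it, let it take up moisture from the room, and put it into the reactor unwashed as usual.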